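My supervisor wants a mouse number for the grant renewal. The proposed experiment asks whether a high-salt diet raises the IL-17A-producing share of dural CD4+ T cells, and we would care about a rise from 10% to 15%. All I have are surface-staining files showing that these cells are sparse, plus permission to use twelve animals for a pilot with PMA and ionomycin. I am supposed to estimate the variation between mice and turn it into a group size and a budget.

The group size depends on the variance, and part of that variance depends on how many cells I keep alive. Counting error is √(p(1−p)/n), so at 10% positive I get three percentage points with 100 cells and 1.5 with 400. Stimulating an already digested dura is said to cost substantial viability. A pilot done that way could have me requesting extra mice to compensate for my own preparation.

I will therefore plan on incubating undigested duras for four hours with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, then releasing the cells with collagenase D and DNase I for staining.

Since the claim comes from a single laboratory without numbers, I will spend four matched animals comparing the two sequences. I need absolute live CD4+ counts, because disintegrated cells never register as dead.

The remaining eight, processed by the final protocol, will give me a rough standard deviation, s, in percentage points. For 80% power at a two-sided 5% level, I need approximately 16s²/5² mice per group, and I will budget above that because the pilot is small.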